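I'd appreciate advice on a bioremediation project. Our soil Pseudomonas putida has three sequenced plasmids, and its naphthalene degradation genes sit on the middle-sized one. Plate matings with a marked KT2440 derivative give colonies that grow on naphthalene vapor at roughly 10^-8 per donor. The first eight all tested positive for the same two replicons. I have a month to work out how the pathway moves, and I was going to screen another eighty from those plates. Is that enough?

Divide that screening effort among three recipient lineages, then re-mate each kind of product from one host. At 10^-8 you may be selecting fusions or transpositions, and the recipient can govern which ones become colonies. Eighty more KT2440 isolates would share any bias in your first eight. Even recA⁻ laboratory E. coli strains can yield different products, so matching species or recA status is no safeguard. The evidence is thin and other laboratories' experience is mixed, so use this plan to check your own donor.

1. Choose KT2440 and two unrelated, harmless laboratory pseudomonads. Each must be counterselectable and able to grow on naphthalene only after acquiring the pathway. Grow four independent donor cultures and split each among all three.

2. Pick 20–30 colonies per recipient across the matings, and test for a pathway gene and every replicon. For 95% detection of a class with proportion p, you need ln(0.05)/ln(1−p) independent colonies, which is 29 for 10%, within each recipient. Keep the results separate even if frequencies match, and add a recipient if the products differ.

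3. Compare long reads or digests with the donor's plasmids. Two replicons on one molecule indicate fusion. Another plasmid enlarged by the pathway suggests transposition. A lone replicon may still have needed a helper that stayed behind.

4. Electroporate representatives into one plasmid-free host and confirm that they arrived intact. Mate each with a common recipient and its original recipient. A big jump suggests that rearrangement was the initial bottleneck, whereas no transfer suggests helper dependence. Estimate the rearrangement frequency by dividing the first-round frequency by the conjugative plasmid's own transfer frequency.

5. Test the original degradation plasmid alone, with the suspected helper, and with a transfer-defective version of that helper. Transfer only with the intact helper establishes dependence. Give detection limits wherever nothing grows.

Do not present the recovered proportions as rates in soil.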